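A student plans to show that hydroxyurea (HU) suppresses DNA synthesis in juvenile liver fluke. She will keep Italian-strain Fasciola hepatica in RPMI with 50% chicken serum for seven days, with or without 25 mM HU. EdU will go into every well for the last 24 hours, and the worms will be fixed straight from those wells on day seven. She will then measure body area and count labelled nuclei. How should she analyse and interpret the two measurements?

**1. Most people would start by comparing treated and untreated worms on each measurement. Is that right?**

Yes. She should average the areas and counts within each well, then compare the groups using independent wells as replicates. She can expect HU to slow growth and leave far fewer labelled nuclei.

**2. When would body area give a misleading picture of proliferation?**

It misleads after the drug is removed. Juveniles taken out of a week of 25 mM HU enlarge within three days, although their labelled nuclei are still scarce. Anyone who reads that growth as renewed proliferation will be wrong, so a claim of recovery needs its own EdU pulse and neoblast marker measurements.

**3. Does she need those recovery measurements?**

No. Her worms are still in HU when she fixes them, and she is counting DNA-synthesising nuclei directly. Nothing in her question depends on whether the block can be reversed. She should run the ordinary comparison and, if the treated counts are lower, conclude that HU suppresses DNA synthesis during exposure.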